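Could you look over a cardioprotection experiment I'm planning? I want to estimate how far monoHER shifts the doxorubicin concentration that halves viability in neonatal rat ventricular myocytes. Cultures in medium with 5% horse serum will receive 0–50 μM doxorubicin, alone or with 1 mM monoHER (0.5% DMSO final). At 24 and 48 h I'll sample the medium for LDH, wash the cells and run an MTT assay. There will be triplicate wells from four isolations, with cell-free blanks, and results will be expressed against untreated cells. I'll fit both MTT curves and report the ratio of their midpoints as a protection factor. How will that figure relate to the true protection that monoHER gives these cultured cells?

Let's follow a myocyte through the experiment. It spends one or two days in doxorubicin, with or without monoHER and 0.5% DMSO. To distort our ratio, that solvent would have to change doxorubicin sensitivity appreciably. At this concentration it is usually tolerated, and any effect should be small beside substantial protection. Matching DMSO across wells is easy anyway.

Next the cell is washed and meets MTT. Flavonoids can reduce MTT directly, so 1 mM monoHER left in the well could pass for living cells. But we have removed that medium. Even a cell retaining 1 mM holds only a few femtomoles, as a rough estimate, which is little beside the formazan it makes during the assay. Our cell-free blanks and monoHER wells without doxorubicin would reveal appreciable carryover.

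Dead cells lost during washing should count as lost, while survivors go on reducing dye. MTT also responds to their metabolic condition, but the LDH samples give us a separate check that a preserved signal accompanies less cell damage.

We should therefore expect the midpoint with monoHER divided by the midpoint without it to be a fair estimate of protection in these cultures. We report it separately at 24 and 48 hours, as a lower bound if protected cells remain above half viability at 50 μM.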